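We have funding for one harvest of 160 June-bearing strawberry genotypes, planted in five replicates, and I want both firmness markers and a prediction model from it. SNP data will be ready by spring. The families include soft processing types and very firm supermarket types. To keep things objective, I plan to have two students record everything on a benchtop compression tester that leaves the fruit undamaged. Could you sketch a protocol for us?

With only one harvest, I would train both students to score the fruit as well. In material like yours, hand scores reveal markers that a compression tester misses, even when the two correlate.

Teach them common nine-point scales for skin (fragile to strong) and flesh (soft to firm). From each plant, take three ripe primary or secondary berries where available. That same day, compress them and then score them, noting student and date.

Fit a mixed model per trait, testing date, student and block by likelihood ratio, and use replication-weighted adjusted means.

The advantage isn't established for all testers or populations, so compare the methods yourself. Find heritability as Vg/(Vg + Ve/r), where Vg is genotypic variance, Ve is residual variance and r is your five replicates. Find predictive ability by correlating genomic predictions with held-out means in 100 random 80:20 splits.

If both methods disappoint, revisit replication and firmness range. Otherwise, build your main analyses on the two scores unless the tester equals them on both statistics.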